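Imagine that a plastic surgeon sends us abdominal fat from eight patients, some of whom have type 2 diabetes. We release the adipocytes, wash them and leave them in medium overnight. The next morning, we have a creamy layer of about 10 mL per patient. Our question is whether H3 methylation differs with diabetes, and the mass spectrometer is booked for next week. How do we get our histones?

Your first instinct is probably to make nuclei. But think about what that would remove. Over 95% of this cell is fat, which floats off anyway, and acid will precipitate much of the protein in its thin rim of cytoplasm. For that modest cleanup, you risk losing half your histones or more, by a different amount in each patient.

So we begin with the acid. Drain the cells, add 0.33 molar sulfuric acid and give five Dounce strokes at once. Only now do you take off the oil, after ten minutes at 250 × g. Keep both the liquid and the pellet, since histones may be in either, and turn them together for two hours at four degrees. Follow with an hour at 100,000 × g, still cold, and bring down the dissolved protein with 25% trichloroacetic acid. On a stained gel, it should look about two thirds histone.

The evidence base is narrow, and the acid volume has not been pinned down. Try 10 mL, then adjust by comparing H3 blots of extract and whole cells, with each lane representing equally many cells.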